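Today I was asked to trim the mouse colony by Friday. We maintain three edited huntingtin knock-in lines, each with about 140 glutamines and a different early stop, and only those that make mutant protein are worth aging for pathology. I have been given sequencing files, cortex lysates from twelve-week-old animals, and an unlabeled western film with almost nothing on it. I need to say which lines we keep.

Most people would probe with 1C2 and drop the blank lines, but that antibody can miss short endogenous huntingtin. I will use mEM48, initially at 1:50, to see soluble protein and aggregates, and nitrocellulose because PVDF can lose the fragment. Even our longest allele may give only an exon 1-sized band, around 50 kDa on gradient Tris-glycine or 100 on Tris-acetate. I need repeat-matched exon 1 and wild-type lanes to identify it. Since published experience is uneven, I will validate these choices on controls before retiring any line.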